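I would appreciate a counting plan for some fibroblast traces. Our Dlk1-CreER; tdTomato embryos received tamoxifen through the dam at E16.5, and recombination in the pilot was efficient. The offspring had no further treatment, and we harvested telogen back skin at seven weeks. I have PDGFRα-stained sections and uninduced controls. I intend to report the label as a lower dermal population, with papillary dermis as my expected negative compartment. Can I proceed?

A hasty review would throw out your negative compartment on the grounds that efficient induction labels beyond the textbook territory. That concern belongs to Lrig1-CreER at E16.5. There, sparse induction marks mainly arrector pili and dermal papilla, while efficient induction also reaches abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Your driver is Dlk1-CreER, whose label should stay in the lower dermis of adult telogen skin. Go ahead as planned.

Outline the papillary, reticular and adipocyte layers by anatomy. Within each, divide the tdTomato+ PDGFRα+ count by the total PDGFRα+ count, and report one value per mouse. Record follicle sheath cells and mature adipocytes in their own columns. Read background recombination from your uninduced sections.

If you want to confirm lower dermal identity, stain for Sca1, since the traced cells will have stopped making Dlk1 protein by seven weeks. Label in the lower layers with an essentially negative papillary dermis can be reported just as you propose.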